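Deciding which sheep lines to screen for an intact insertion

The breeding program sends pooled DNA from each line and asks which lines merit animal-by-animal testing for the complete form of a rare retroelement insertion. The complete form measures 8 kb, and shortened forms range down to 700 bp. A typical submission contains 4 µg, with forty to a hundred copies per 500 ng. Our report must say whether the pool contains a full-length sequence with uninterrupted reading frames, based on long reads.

The recommendation depends on carrying rare long molecules through to sequencing. Do not fractionate by default. The argument for doing so compounds assumed cycle efficiencies, which greatly overstates short-product dominance under the schedule below, and the handling may lose the only intact copies.

1. Set up six 50 µl reactions with 500 ng each. Independent reactions provide the only evidence that a sequence had several original copies.
2. Run six cycles with outer primers and LongAmp Taq, followed by 1.0× beads. Fewer cycles are unreliable at this input.
3. Attach UMIs and universal tails with nested primers in two cycles, so reads can be grouped later. Use 0.9× beads in a buffer favoring fragments above 1.5–2 kb, which may help long products.
4. **Amplify all tagged material in four rounds of ten cycles**, using universal primers and ten-minute extensions at 65°C. After each round, clean with 1.0× beads and elute in 30 µl. Start the next with 10 µl in fresh mix. This gives enough DNA for ligation while retaining the size range, probably by replenishing reagents and removing primer artifacts.
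5. Inspect a gel for bands up to 8 kb. Because intensity reflects mass, calculate loading as fmol ≈ 1,515 × ng / mean length in bp.
6. Sequence to about 15 reads per UMI pair, keeping the 700 bp class and removing chimeric pairings. Judge reading frames from consensuses, since raw errors mimic frameshifts.
7. Collapse similarly sized sequences above 99.5% identity, because pre-amplification gives each template several tags. Near-identical elements cannot be resolved.
8. Compare the resulting lengths with a small limiting-dilution set, as the method's evidence comes from human DNA. Reserve fractionation for a demonstrated lack of long products.
9. Recommend individual testing wherever an intact sequence appears. Report other lines as "not detected", because only about a tenth of copies are recovered and primer mismatches cause dropouts. Do not rank lines by read counts, which may remain biased.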